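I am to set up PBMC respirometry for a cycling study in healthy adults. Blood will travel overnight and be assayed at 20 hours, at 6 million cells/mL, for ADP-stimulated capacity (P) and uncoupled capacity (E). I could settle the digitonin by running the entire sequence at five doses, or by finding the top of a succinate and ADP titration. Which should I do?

The second is tempting, but it assumes that the biggest signal early in an assay means unharmed material later. A treatment can improve access while impairing something I haven't yet measured.

Digitonin lets ADP in, which the titration rewards, whereas E goes unobserved. In PBMCs the curve is biphasic, and its top is a dose that leaves E below P. I can't explain that inhibition, but I would be recording an impossibility: an electron transfer capacity smaller than the respiration it just supported.

So I'll run the entire sequence at 2, 3, 4, 5 and 6 µg/million cells. The pilot blood must also wait 20 hours, since storage increases sensitivity. I'll read E above P as probably too little digitonin, E below P as probably too much, and a fall in both as excess. My dose will be the one where both are high and nearly equal.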